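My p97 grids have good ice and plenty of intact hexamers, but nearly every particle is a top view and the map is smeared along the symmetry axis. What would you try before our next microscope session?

I would try detergent first, because p97 is probably orienting at the air-water interface. Add CHAPSO to 4 and 8 mM immediately before freezing. It sharply reduces particle numbers in the holes, so aim for 4 to 8 mg/mL protein. If protein is limiting, try fluorinated octyl maltoside at 0.01 to 0.05% or NP-40 at about 0.005 to 0.01%. Freeze duplicates of each alongside your current condition.

My next choice would be graphene oxide or 2 nm continuous carbon, starting around 0.05 to 0.2 mg/mL. Supports can impose their own preference, but polylysine treatment may shift it, and complementary datasets can be merged. Fast plunging on a chameleon is also worthwhile if you have access.

Screen with a few hundred movies per condition and 2D classification, looking for the two stacked rings of the side view. Include slightly thicker ice, where side views may survive better. Beforehand, repick your existing data with a blob picker or Topaz, since top-view templates easily miss side views, and try discarding excess top views.

If nothing helps, collect your current grids at 30 to 40 degrees of tilt, with patch CTF estimation and per-particle refinement. Sixfold symmetry makes tilting quite effective. Freeze a few all-gold grids now, since they move less when tilted.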